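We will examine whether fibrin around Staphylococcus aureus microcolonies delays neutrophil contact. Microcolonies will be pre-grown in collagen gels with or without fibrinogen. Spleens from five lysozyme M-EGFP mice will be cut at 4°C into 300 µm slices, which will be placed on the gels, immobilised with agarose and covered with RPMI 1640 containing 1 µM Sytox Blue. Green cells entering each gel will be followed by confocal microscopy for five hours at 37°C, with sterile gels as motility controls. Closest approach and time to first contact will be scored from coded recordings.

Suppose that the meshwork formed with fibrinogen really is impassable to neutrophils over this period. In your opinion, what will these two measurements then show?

The lysozyme M reporter labels neutrophils brightly and monocytes and macrophages generally more weakly. Lymphocytes, which make up most of the spleen, are essentially unlabelled and will not be scored. Other green cells could leave an unpurified slice, but neutrophils move much faster through collagen and should dominate arrivals within five hours. To obscure the result, those slower cells would have to cross a meshwork that stops neutrophils, and do so in appreciable numbers, which is unlikely on this timescale.

With fibrinogen, green cells should therefore advance and then stall at the outer edge of the meshwork. Closest approach will level off above zero, at roughly the meshwork's thickness. There will be no first contact to time, so these colonies should be recorded as not contacted by five hours and treated as censored observations.

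Without fibrinogen, closest approach should fall to zero, with measurable contact times for most colonies within reach. Similar migration in sterile gels with and without fibrinogen would confirm that the obstruction is local to the colonies.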